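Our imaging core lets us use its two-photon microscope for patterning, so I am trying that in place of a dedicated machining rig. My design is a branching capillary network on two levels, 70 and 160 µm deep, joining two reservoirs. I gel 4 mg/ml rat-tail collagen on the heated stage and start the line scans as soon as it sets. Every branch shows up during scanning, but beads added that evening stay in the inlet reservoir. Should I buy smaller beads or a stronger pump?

Buy neither yet, and stop gelling the collagen on the stage. Prepare it about 24 hours ahead of your booking and keep it hydrated until then.

Your microscope uses femtosecond pulses, and at a sufficient dose it opens channels by cavitation just as a machining rig does. The branches you saw were propped open by bubbles. In collagen so young, the walls come back together as the bubbles shrink, so your beads most likely have no lumen to enter. Changing their size would not help, and extra pressure risks detaching the gel.

On the day before your slot, apply aminosilane and then glutaraldehyde to the glass and any PDMS so that the collagen adheres. Fill the devices, including one for test lines, set them in an incubator, and top up the reservoirs with buffer.

At the microscope, run test lines at both 70 and 160 µm, because the lower level will be narrower at equal dose. Reasonable initial settings are 800 nm, 1.2–1.4 W and a 40×/0.8 NA water lens, if the core permits them. For a given optical path, dose is proportional to power over scan speed. Raise it until hairline marks turn into lumens about 8 µm wide, and note the setting for each level. Do not assume that another instrument's threshold applies to yours.

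Scan the network and allow up to two hours for the gas to vanish. Then take confocal reflectance stacks of both levels and follow fluorescent beads of around 0.5 µm through every branch. Finish this before introducing cells, as they plug the route.

Why older gel holds better is unproven, though continued crosslinking is plausible. A day is also just a workable interval, with no known minimum. You can look for a shorter one by patterning differently aged gels identically and keeping the earliest age whose gas-free branches reliably stay open to beads.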